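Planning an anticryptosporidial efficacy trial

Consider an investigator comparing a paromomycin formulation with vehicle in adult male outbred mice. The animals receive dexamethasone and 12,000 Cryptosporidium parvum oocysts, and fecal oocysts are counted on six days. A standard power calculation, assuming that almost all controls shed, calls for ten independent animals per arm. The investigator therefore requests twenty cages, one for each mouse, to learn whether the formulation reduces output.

The calculation assumes an infection that this housing may not deliver. Nearly all such mice shed when kept in fours, whereas only about six in ten may do so alone, and output can drop by an order of magnitude or more. Weak controls can cost more power than independence provides.

House the animals in compatible groups of four throughout, separating marked individuals for only about ten minutes to collect pellets. Randomize entire cages, using one shipment or blocking by shipment.

Allow for clustering by multiplying the original sample size by 1 + (m − 1)ρ, where m is cage size and ρ is the correlation among cagemates. With ρ = 0.3, ten becomes nineteen, or five cages per arm. Try other values too. Compare cage averages of each animal's log(mean count + 1), retaining nonshedders.

If fighting makes isolation unavoidable, plan for 55–60% shedding and check power at 40% with much lower counts. These expectations rest on limited evidence, so pilot the intended housing, and confirm adequate control shedding before judging efficacy.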